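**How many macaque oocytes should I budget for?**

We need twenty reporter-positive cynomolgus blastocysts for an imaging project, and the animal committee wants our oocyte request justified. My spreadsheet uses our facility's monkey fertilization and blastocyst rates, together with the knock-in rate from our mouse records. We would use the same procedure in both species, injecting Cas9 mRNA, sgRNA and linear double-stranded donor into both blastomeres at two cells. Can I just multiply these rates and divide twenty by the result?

Change the injection stage before you calculate anything. Your mouse rate includes a 2-cell benefit that you should not expect in cynomolgus embryos. There, zygotes are the best default, two cells give far fewer positives, and four cells give fewer again despite being closer to genome activation. Your present request would probably leave you short.

Look for two pronuclei from about six hours after sperm injection, then inject 1–3 pl. Use 100 ng/µl each of Cas9 mRNA and donor, with roughly 800-base arms, and 50 ng/µl sgRNA. To reduce competing microhomology-mediated end joining, include 100 ng/µl CasRx mRNA and three or four guides against POLQ transcripts at 50 ng/µl apiece.

Request a pilot of at least three collections, each divided between POLQ and control guides, and verify knockdown by quantitative RT-PCR. Let y be positive blastocysts, sequenced at both junctions, per injected zygote. Let f be injectable zygotes per oocyte. You then need 20 / (f × y) oocytes, plus a margin for variation between collections.

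Monkey evidence on timing is thin, so let your own y set the budget.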